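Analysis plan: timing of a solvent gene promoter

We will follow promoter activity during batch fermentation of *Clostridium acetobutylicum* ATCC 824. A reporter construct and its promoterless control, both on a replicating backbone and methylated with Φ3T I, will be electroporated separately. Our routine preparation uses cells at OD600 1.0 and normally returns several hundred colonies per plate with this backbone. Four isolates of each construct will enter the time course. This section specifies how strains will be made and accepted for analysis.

We will keep the routine preparation, with harvest near OD600 1, one wash in cold anaerobic sucrose-phosphate buffer and 1–3 hours of recovery after the pulse. The study needs eight isolates carrying replicating plasmids, which our usual plates supply many times over.

Late harvest becomes a handicap when success depends on the number of transformants, as it does for pooled libraries and non-replicating vectors. Neither is involved here, and surplus colonies would add no precision to the reporter measurements.

For each construct, we will record efficiency as colonies ÷ (µg of DNA × fraction of the transformation plated). We will restreak six colonies and accept the first four confirmed by PCR. An efficiency around 10³ per microgram will be acceptable. Reporter signal will be normalized to cell density and compared with the promoterless control, treating each isolate as a replicate.

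If a library is added later, we will consider harvesting five times the volume at OD600 0.2–0.25 and washing twice. Because experience with that approach varies among laboratories, we would first test it against our own.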